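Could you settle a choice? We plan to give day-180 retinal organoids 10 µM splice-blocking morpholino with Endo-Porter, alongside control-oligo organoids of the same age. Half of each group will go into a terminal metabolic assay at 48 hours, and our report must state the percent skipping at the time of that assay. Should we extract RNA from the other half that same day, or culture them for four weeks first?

Extract it that day. Developmental drift in splicing is the usual worry, but your same-age controls cover it.

An early measurement of a slow process can mislead when it is taken for the final outcome. In these organoids, skipping can go on rising for a month, so a weak two-day result can condemn a useful oligo or prompt a toxic dose increase.

Yours may well keep rising too. However, you are asking what the tissue contained when it was assayed, and nothing that happens afterwards can change that. Harvest both groups at 48 hours, run your usual RT-PCR, and report 100 × skipped / (skipped + full-length) as the value for that time.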